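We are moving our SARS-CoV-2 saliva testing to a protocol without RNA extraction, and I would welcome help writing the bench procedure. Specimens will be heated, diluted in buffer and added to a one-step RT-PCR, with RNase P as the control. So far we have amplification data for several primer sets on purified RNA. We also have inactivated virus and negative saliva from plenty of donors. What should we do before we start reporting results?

The step to protect is the transfer into the plate. Remixing saliva at that point seems like good sampling, but it probably carries inhibitory solids into the reaction. The resulting delay can reach several cycles and push a true positive past your cutoff.

Heat the specimens at 95 °C for 30 minutes and cool them with the caps on. Add an equal volume of 2× TBE-Tween and do all your mixing then. Let them stand upright at room temperature for five minutes or longer. Keeping the tip above the sediment, move 5 µL of supernatant into 15 µL of master mix. Never vortex, flick or pipette-mix between wells, and restart the wait if anything gets stirred up. Substitute a brief spin only after validating it.

Support for settling is narrow, resting on spiked samples and SYBR Green chemistry, and other laboratories' experience is mixed. Test it with your reagents as follows.

First, set a Ct cutoff from your own standard curve and detection limit. Confirm each primer set in saliva, because success on purified RNA may not carry over. Next, spike a few dozen negative salivas before heating with inactivated virus at about a million genome copies per mL. Keep donors separate, since pooling hides their differences. Run each in replicate, both mixed and settled, and compare detection rates and the delay, which is observed Ct minus expected Ct. At full efficiency, apparent fold loss is 2 raised to the delay, so five cycles means 32-fold.

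Expect some misses even with settling. Neither a clear-looking specimen nor normal RNase P excludes interference with viral detection, and a separately spiked aliquot is the more direct check. When that spike fails, or you suspect infection despite a negative, extract RNA or request a swab. Further dilution and extra heating are unreliable rescues.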